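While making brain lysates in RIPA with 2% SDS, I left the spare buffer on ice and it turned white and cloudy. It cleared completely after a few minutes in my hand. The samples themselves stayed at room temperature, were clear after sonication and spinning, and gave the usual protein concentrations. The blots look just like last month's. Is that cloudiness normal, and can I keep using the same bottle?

Yes, that's normal, and you can keep using the bottle. SDS comes out of solution in the cold, especially at 2% with the salt in RIPA, and it redissolves unharmed on warming. Your samples stayed warm and clear and gave the usual concentrations and blots, so there is nothing to repeat.

For the next prep:

1. Check that the buffer is completely clear before pipetting, since drawing from a cloudy bottle can change the SDS concentration in both the aliquot and what remains. If needed, warm it at 37°C for five to ten minutes and swirl gently.
2. Store the bottle at room temperature, and add protease and phosphatase inhibitors fresh to just the volume you need that day.
3. Keep spinning the lysates at room temperature, because a chilled centrifuge can pellet SDS and take some protein with it.

Frozen lysates may show the same cloudiness as they thaw, so warm and mix them until clear before measuring or loading. I'd only replace the buffer if it stopped clearing on warming.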